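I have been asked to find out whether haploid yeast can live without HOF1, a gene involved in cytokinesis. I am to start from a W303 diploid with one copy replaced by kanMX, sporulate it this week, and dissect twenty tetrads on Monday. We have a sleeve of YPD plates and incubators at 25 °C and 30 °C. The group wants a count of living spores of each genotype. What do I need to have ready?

First I must pour synthetic plates with 2% glucose and all the supplements this strain needs, so that I can dissect straight onto them. My habit with a sick mutant is YPD at 25 °C, but in W303 that can kill every hof1Δ spore, while most grow on synthetic medium at the same temperature. Nobody knows why. With only the sleeve I have, I could get two wild-type colonies per tetrad and report a viable deletion as lethal.

Could I just keep the YPD cooler? That saves only some of the spores. Nor can I hurry things along at 30 °C, where they fail even on synthetic medium.

So the plates go at 25 °C for up to a week. I expect the mutants to be smaller than their sisters, and I will genotype every colony before counting. I need spare plates too, because the recovered cells grow extremely slowly on YPD.

I will pour enough synthetic medium on Friday for both the dissection and the restreaks, and keep everything at 25 °C.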